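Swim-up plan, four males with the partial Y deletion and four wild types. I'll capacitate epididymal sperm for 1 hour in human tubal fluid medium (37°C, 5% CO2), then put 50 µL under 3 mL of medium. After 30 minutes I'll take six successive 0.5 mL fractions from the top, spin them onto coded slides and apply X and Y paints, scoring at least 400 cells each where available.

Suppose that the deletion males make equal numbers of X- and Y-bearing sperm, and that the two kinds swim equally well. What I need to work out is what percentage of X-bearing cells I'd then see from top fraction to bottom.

Let's begin at the bottom of the tube, with equal numbers of X- and Y-bearing sperm. Swimming determines how many cells reach each height, but if both kinds swim equally well, it leaves their ratio alone. To get a gradient, we need something else that distinguishes them.

Could settling do it? An X-bearing sperm has a few percent more DNA, with the gap slightly widened by the deletion. If we take a rough settling speed of a micrometre per second or less, cells sink at most about 2 mm in 30 minutes. A difference of a few percent separates the two kinds by around a tenth of a millimetre at most, while each fraction is several millimetres deep and swimming is tens of times faster than settling. That is too little to matter. Pipetting can carry cells between fractions, but it carries both kinds alike, so it would blur a real gradient without creating one.

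Now, what do we actually score? We see paint bound to chromosomes, and a partly deleted Y gives a smaller signal. If we called every cell without a Y signal X-bearing, missed spots would inflate the X percentage. With both paints, however, we identify each kind positively and can see how many cells remain unlabelled. We would have to lose nearly a fifth of the Y cells to move 50% to 55%, which would be conspicuous, and that would tend to shift all fractions together.

So we expect about 50% X-bearing cells in every fraction, flat from top to bottom, in the deletion males as in the wild types. With 400 cells, the standard error is 2.5 percentage points, so most individual readings should fall between 45% and 55%. The upper fractions will hold fewer sperm and may scatter more if we cannot reach 400, but there should be no consistent trend.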